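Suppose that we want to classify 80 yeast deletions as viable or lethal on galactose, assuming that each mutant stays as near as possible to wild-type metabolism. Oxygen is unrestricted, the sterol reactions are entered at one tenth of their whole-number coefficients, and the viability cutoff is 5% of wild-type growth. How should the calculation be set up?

Nearness requires adding many deviations together. Whenever their units can be chosen separately, the total contains priorities that nobody intended.

In this case, dividing the sterol coefficients by ten multiplies their fluxes by ten. A flux distance such as MOMA's will resist changing them and push the disturbance into other pathways. A mutant could cross the 5% cutoff in either direction through notation alone.

To make equivalent models agree, measure distance in metabolite turnover, since a tenth of the coefficient times ten times the flux gives the same production. Split reversible reactions, and define each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, where S holds the coefficients and v the fluxes. For each deletion, minimize Σₘ|tₘ(v) − tₘ(w)| against the wild type w, at steady state and within the flux bounds. Finally, minimize and maximize growth at that optimal distance, and classify the mutant only if both values fall on the same side of the cutoff.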